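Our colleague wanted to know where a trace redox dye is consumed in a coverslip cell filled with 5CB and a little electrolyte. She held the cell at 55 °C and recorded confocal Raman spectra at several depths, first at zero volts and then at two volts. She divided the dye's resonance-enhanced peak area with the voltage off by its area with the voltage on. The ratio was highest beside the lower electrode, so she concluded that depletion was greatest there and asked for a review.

Raw off/on ratios mislead when a field reorients a liquid crystal, because the changed refractive index alters the focus and collected signal differently at each depth. Such data need normalising to a polarisation-insensitive band of the liquid crystal. At 55 °C, however, 5CB is an isotropic liquid, well above its clearing point near 35 °C. Two volts leave its index essentially unchanged, so the collection efficiency at each depth cancels in her ratio. Her analysis is appropriate. She should add uncertainties from repeat scans and report the greater depletion beside the lower electrode.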